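The biggest colonies on a yeast editing plate tend to be poorly edited when the CRISPR plasmid carries two copies of the GAL1 promoter. The copies probably recombine, discarding editing machinery but keeping the selection marker, so those cells grow freely while their neighbours struggle with cut DNA.

Slow-growing mycobacteria need a secretion system called ESX-5 unless their outer membrane leaks. Anyone isolating mutants without it therefore tends to collect cells with unrelated membrane faults. Checking one commonly lost lipid misses some faults, so the barrier itself must be tested.

In both cases, growth favours whatever has evaded the imposed cost, and apparent health conceals the change. We ask users to remember this with requests like the following.

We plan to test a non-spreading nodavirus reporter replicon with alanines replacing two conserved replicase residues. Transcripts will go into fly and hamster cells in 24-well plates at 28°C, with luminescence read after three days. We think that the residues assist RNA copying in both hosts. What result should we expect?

You might expect two weak signals, but one could be normal even if your hypothesis is right. The substitutions impose a cost, as cutting does in yeast, and three days of error-prone copying give any RNA free of them a chance to dominate. A bright well could be your oversized colony. Unlike the membrane faults, however, the first escape to look for lies at known bases, so sequencing is the direct test.

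In alphavirus replicons, wildtype can displace a double-alanine mutant within 48 to 72 hours in just one host, disguising a requirement common to both. For your nodavirus this is only a suspicion. To settle it, send us input transcript and RNA collected at 24, 48 and 72 hours from every condition with signal. We will remove template DNA, amplify across the substitutions and look for growing wildtype peaks. If the alanines persist, we will sequence the rest for compensating changes. Call the residues dispensable only if the sequence holds and early kinetics match wildtype.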